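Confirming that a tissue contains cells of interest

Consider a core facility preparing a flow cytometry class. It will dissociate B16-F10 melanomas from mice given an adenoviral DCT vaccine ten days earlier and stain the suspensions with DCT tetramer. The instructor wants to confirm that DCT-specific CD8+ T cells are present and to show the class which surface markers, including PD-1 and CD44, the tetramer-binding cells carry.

Ordinary tetramer staining suits this task. The reagent causes trouble in these tumors when its count is taken as the whole response, because it detects fewer DCT-specific cells than intracellular IFN-γ staining does. Used as the denominator of a functional fraction, that count also makes impaired cells seem healthy. An investigator asking about numbers or function would need both assays and direct measurements of the responding cells.

The instructor, however, is asking about presence and about the cells that bind the reagent. A positive stain confirms presence however many other cells go undetected, and the binding cells are exactly the population to be described. Both points hold whatever causes the counting gap, so peptide stimulation is unnecessary.

1. Dissociate each tumor, filter the suspension and wash the cells.
2. Block Fc receptors and add a viability dye, since dead cells and myeloid cells contribute nonspecific signal.
3. Stain with DCT tetramer at its titrated concentration, following the supplier's time and temperature. Treat a parallel aliquot with an irrelevant tetramer of the same MHC allele and fluorochrome.
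4. Add antibodies to CD45, CD3, CD8, PD-1 and CD44. Prepare single-color controls for compensation and fluorescence-minus-one controls for the two descriptive markers.
5. Acquire enough events to resolve a small population, and gate on live, single CD45+ CD3+ CD8+ cells.
6. Set the tetramer boundary using the irrelevant reagent, and look for a distinct DCT-binding population above it.
7. Display PD-1 and CD44 within that population, and label the plots "DCT tetramer-binding CD8+ T cells."

When a clear population stands above the control, the instructor should conclude that the tumor contains DCT-specific cells and use its marker plots for the class.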